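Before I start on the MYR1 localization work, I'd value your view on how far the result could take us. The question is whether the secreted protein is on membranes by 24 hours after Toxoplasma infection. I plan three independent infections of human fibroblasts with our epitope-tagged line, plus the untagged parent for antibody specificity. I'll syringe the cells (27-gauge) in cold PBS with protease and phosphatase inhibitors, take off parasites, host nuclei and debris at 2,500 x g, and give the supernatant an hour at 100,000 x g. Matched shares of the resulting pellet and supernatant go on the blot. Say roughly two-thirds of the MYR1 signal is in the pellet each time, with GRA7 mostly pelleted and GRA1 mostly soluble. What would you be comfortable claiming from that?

The first thing I'd ask is whether the MYR1 in that pellet has actually been secreted. Parasites carry their own stock, so any that escaped the first spin would end up in the high-speed pellet. However, tachyzoites are several microns long, largely survive a 27-gauge needle and sediment readily well below 2,500 x g. To account for two-thirds of the signal, carryover would have to supply twice as much MYR1 as the whole soluble fraction. That is unlikely with a cleanly removed supernatant, and such heavy contamination should also bring GRA1 into the pellet inside dense granules. Mostly soluble GRA1 argues against this, and against much trapping of vacuole contents in sealed vesicles.

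The other question is whether pelleting means membrane binding, since aggregates and very large complexes also sediment at 100,000 x g. Most of the pelleted MYR1 would have to be in that form to overturn your reading. Cold, detergent-free disruption gives little reason to expect wholesale aggregation, and GRA7 and GRA1 would show that known membrane-associated and soluble proteins separate properly. Membrane association is the likeliest explanation, although flotation would be the direct test if you needed it.

I'd be comfortable saying that by 24 hours, most of the secreted MYR1 recovered in the low-speed supernatant fractionates with membranes, as GRA7 does, supporting membrane association. The two-thirds applies to that recovered material, because some vacuole membrane will leave with the nuclei and debris. If MYR1 runs as processed fragments, the claim applies to the one carrying your tag. The result wouldn't identify the membrane or distinguish integral from peripheral binding, which would take imaging and salt, carbonate and detergent extractions. For the question you're asking, the plan is sound.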